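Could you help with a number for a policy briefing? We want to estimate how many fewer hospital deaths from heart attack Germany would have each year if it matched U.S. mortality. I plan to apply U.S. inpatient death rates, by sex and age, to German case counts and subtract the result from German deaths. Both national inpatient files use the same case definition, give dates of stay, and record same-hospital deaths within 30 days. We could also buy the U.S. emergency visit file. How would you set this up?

Your benchmark rates come from U.S. inpatient records, which exclude people who die in the emergency department before admission. Your German total includes such early deaths. With around one in eight U.S. hospital heart attack deaths absent, your expected count would be too low, and the whole shortfall would appear as extra German deaths.

Buy the emergency file and proceed as follows.

1. Divide both inpatient files by sex and 5-year age group, keeping transferred inpatients. In each group, count cases, N, and deaths, D.
2. For each U.S. group, find E, the emergency deaths without admission whose first-listed diagnosis is acute myocardial infarction. Do not include emergency patients who left alive, whether for home or another hospital.
3. Replace each U.S. rate with (D + E)/(N + E). This is the change your estimate most depends on.
4. Multiply these rates by the matching German case counts and sum them to get expected deaths. Subtract that sum from observed German deaths.
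5. Repeat with the unamended rates, D/N, to show how much the missing deaths matter. The correction may go somewhat too far, because E could contain out-of-hospital arrests that Germany would not code as infarction.

If the purchase falls through, remove stays with the same admission and discharge date, along with their deaths, from both countries and compare the remaining rates. That reduces the mortality ratio by a similar amount. It cannot supply your full annual count, however, because it removes over a quarter of heart attack deaths where recording is complete.

Expect most of the gap to persist. It still won't tell you how many lives better care would save, since U.S. patients leave hospital much sooner and may differ in severity. Put the corrected estimate beside the uncorrected one in the briefing, and describe it as a difference in hospital deaths without calling those deaths preventable.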